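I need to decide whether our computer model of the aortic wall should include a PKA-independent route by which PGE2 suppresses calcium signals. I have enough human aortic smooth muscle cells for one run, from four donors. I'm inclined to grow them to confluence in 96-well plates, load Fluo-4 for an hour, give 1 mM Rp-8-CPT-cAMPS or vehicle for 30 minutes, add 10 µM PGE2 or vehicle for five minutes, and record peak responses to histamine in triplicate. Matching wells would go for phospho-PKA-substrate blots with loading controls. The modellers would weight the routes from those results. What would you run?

The result most likely to mislead your modellers is suppression that survives the inhibitor. PGE2 at 10 µM probably generates far more cAMP than is needed to suppress the histamine response, and that cAMP reaches PKA near the cyclase at high concentration before spreading through the cell. Rp-8-CPT-cAMPS competes for the same binding sites, and only part of your 1 mM will get inside. It could therefore block most cellular PKA while losing the competition in the small pool that controls calcium release.

Your blots would not settle this, because lysis mixes that pool with everything else. Substrate phosphorylation could fall convincingly while suppression persists, and the model would acquire a PKA-independent route that is really uninhibited PKA. I cannot be sure your cells signal so locally, but surplus cAMP alone would distort the weights. The cAMP could also reach Epac or PKG, so a real alternative route remains possible, and at one saturating dose the two explanations look alike.

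Dye leakage and donor variation worry me less, since matched wells within each donor largely account for them. Your inhibitor-only wells will show whether the compound itself alters the histamine response.

I would replace the single dose with a PGE2 series from 0.1 nM to 10 µM, keeping inhibitor or vehicle present throughout and taking wells from the blots if necessary. I would also run that series with myristoylated PKI, at about 10 µM, which binds the released catalytic subunit and cannot be outcompeted by cAMP, although its entry may be incomplete. A rightward shift with the Rp compound and loss of suppression with PKI would support a PKA-only model. Suppression that resists both, even at submaximal PGE2 and with reduced phosphorylation, would justify a provisional second route, but the fraction remaining at 10 µM should not become its weight.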